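To test whether a cleaner removes biofilm, you first need a good film to remove. With Acinetobacter on glass, you get much more by leaving the starter culture still than by shaking it, even after diluting both to equal density. The still cells are probably primed by signals that build up between them.

Now take yeast treated with azide, which interferes with energy production. Add it directly, and particles inside the cells slow dramatically, probably through acidification. Wash the cells without sugar first, and the same dose slows them far less. We don't know why washing protects them.

These cases need not share any chemistry. In each, a step before the test decides how the cells meet it.

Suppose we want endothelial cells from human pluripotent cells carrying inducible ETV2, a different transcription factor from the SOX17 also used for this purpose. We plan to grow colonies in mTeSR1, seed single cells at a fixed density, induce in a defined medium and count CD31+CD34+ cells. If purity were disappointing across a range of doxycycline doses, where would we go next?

Notice that everything we would have varied comes after seeding. A fixed density and a defined medium may not undo weeks of upbringing. Our colonies are the starter culture, and doxycycline is the dose whose effect may depend on what preceded it. We might discard a good construct because the cells were poorly prepared.

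The microbes tell us where to look, and SOX17 supplies a candidate. With SOX17 and FGF2, several passages in albumin-free E8 raise purity from roughly 60% to about 90%. That comes from one line and is unexplained, so for ETV2 it is only a suspicion. Divide one stock between E8 and mTeSR1, and allow about three passages, much longer than a starter or a wash takes. Then induce and harvest both together, in three independent runs. Adopt E8 if it consistently gives more double-positive cells.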